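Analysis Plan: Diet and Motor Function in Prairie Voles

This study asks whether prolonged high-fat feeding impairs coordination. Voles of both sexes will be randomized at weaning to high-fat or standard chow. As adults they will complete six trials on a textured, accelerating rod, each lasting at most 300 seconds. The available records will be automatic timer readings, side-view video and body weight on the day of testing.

Scoring. Trials will continue until a fall or the limit. A blinded observer will record the first complete revolution made while clinging, count all such revolutions, and flag trials that lack one or reach the limit. Walking time will end at the first revolution, or otherwise at the trial's end. Remaining time will equal total time minus walking time.

Rationale. Heavier voles may step normally yet hang on poorly. Fall latency would present this as incoordination, while terminating at the first revolution would conceal it.

Model. All three durations and the count will be analyzed by diet and sex, with trial as a repeated measure. The mean total difference will be reported as the sum of its walking and remaining components. Where zeros are frequent, intervals will come from resampling whole animals.

Interpretation. Only reduced walking time will be taken to support impaired coordination. A later shortfall with fewer revolutions will be described as reduced holding on and examined against weight, provided the walking interval excludes a meaningful deficit. Should the videos show that voles almost never rotate, fall latency will suffice.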